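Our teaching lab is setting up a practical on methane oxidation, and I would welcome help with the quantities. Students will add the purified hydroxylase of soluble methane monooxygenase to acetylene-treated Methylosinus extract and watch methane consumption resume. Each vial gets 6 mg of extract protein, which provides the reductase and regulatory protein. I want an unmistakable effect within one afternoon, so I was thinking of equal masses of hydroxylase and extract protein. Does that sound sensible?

When an extract supplies the partner proteins, the rate can peak and then fall as hydroxylase increases, probably because the excess captures partners needed for working complexes. Equal masses could leave your students seeing nothing. Begin with a tenth of the extract protein mass, or 0.6 mg, since even 1.5 mg might be too much. Those proportions rest on sparse evidence from isoprene monooxygenase, so rehearse with 0, 0.15, 0.3, 0.6 and 1.2 mg at constant extract. Give the class whichever dose restores methane consumption most clearly.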